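"Untreated" is easily misread as "unchanged". Respiratory syncytial virus particles left in a refrigerator for a few days can lose most of the original form of a surface protein, which refolds by itself. Tests for total protein still detect it. An ingredient can thus be present without being fit for its job.

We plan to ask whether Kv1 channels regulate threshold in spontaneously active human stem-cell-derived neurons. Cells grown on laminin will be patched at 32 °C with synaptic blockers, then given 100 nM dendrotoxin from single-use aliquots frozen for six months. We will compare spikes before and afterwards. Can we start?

A long gap separates preparation from use, giving the working form time to disappear.

- The stored particles correspond to the toxin aliquots.
- Detectable total protein corresponds to the reassuring "100 nM".
- Lost shape corresponds to lost potency, although the toxin's mechanism of loss is unknown.

An unchanged threshold could therefore make these neurons seem to lack functional Kv1 channels.

Limited experience indicates that dendrotoxin can fade within weeks despite proper freezing. Start with stock under about four weeks old, or verify yours through the same perfusion line on large cerebellar nuclear neurons in slices. Their threshold should fall by about 1.5 to 4 mV. The shift in your cultures could be equally easy to miss, so in both preparations inject current to match interspike voltage before comparing spikes.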